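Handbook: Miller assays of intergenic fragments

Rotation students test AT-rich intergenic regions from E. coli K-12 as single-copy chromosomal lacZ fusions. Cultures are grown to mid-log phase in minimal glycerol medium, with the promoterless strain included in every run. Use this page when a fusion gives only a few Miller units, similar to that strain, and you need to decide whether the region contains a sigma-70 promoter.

Use a promoter-inactivated version of the same fragment as your baseline. The promoterless strain can read above the fragment's true background, hiding real activity regardless of replication.

1. Find candidate −10 elements on both strands, ideally from mapped starts, so that you mutate the right bases.
2. Change −11 adenine to thymine in each, avoiding regulator sites. Single substitutions preserve length and junctions.
3. If several face lacZ, build single mutants and one lacking them all. Only the last is the baseline, because silencing one can release another.
4. Assay the intact, mutant, and promoterless strains together. Evidence on the size and cause of background shifts is thin, and this shows your fragment's own shift.
5. Calculate intact mean minus fully inactivated mean, with standard error √(SE₁² + SE₂²) for independent cultures. A reproducibly positive difference indicates activity. Otherwise, report none detected from those elements under these conditions.
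6. Seek confirmation from an in vitro transcript that vanishes with mutation, although it may be faint.

Without mutants or transcript evidence, record the result as unresolved.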